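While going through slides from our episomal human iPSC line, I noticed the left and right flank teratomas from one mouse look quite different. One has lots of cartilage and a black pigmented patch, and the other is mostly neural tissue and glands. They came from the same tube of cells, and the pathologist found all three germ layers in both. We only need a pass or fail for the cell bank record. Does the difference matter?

No, the difference doesn't matter. Both tumors contain all three germ layers, so record a pass.

Teratomas from the same tube routinely differ, because small variations in cell survival, clumping and blood supply steer differentiation locally. Each section also samples only a sliver of a patchy tumor. The black area is most likely retinal-type pigmented epithelium, a common ectodermal finding.

For the record, you could write: "Pass. Derivatives of ectoderm, mesoderm and endoderm identified by a pathologist in two of two teratomas from one mouse." Add the line and passage number, and attach the report with a labeled image of each germ layer. No repeat or extra staining is needed.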